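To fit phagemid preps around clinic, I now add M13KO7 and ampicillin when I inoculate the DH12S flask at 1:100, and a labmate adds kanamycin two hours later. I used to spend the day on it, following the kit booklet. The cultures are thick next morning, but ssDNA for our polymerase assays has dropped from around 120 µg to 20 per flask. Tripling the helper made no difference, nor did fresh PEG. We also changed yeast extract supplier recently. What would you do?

I'd move the helper addition back to log phase. With DH12S and M13KO7, yield tends to follow the number of cells initially infected, and at 1:100 there are very few. Later growth thickens the culture without making up the loss, and extra helper can't supply more cells. Cells fresh from an overnight culture also have few F pili, so they infect poorly.

To keep your clinic time, inoculate the final volume at 1:100 with ampicillin only. Ask your labmate to add M13KO7 (3 to 5 phage per cell is enough) at an OD600 of about 0.6, usually around three hours later, then kanamycin to 50 to 70 µg/mL one to two hours after that. Keep everything at 37 °C, since cooling suppresses pili, and shake hard overnight without diluting.

The density effect doesn't hold in every lab, so check it along with the next suspect, the yeast extract. Run four 10 mL cultures comparing both timings in the old and new medium, borrowing some of the old brand if necessary, and compare yields on a gel. If yield follows the medium, switch back. If all four are poor, titre the helper, make up fresh kanamycin and restreak the host.

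If two visits are too much to ask, grow several flasks on a free day and freeze the purified ssDNA in aliquots. Don't count on inoculating from an infected starter or its glycerol stock, because diluting infected cells can abolish the yield.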